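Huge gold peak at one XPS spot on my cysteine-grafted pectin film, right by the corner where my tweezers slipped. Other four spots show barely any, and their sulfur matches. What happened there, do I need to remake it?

Your tweezers most likely scraped through the film, assuming it sits on gold. With four other spots agreeing on sulfur and showing barely any gold, you don't need to remake it. If the substrate isn't gold, the tweezers probably transferred some from another sample.

Exclude that spot, note why, and keep later measurements away from the corner. For electrochemistry, mask it or leave it outside the O-ring, since exposed gold can dominate the current.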